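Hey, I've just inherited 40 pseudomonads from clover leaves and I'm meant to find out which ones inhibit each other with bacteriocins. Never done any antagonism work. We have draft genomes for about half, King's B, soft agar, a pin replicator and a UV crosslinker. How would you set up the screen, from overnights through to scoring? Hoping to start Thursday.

I'd pin all 40 as producers, induce with UV, and overlay each plate with one indicator. That's 80 plates including uninduced controls.

- On Wednesday, start King's B overnights at 25 to 28 °C and pour plates.
- On Thursday morning, pin from alternate wells of a 96-well plate and grow for about six hours. Irradiate with lids off, starting around 2 to 5 mJ/cm², then incubate overnight in the dark. Pilot a few doses first if you can, aiming for patches that still grow.
- On Friday, kill the patches with chloroform vapour for 15 minutes in a fume hood (it attacks polystyrene, so use glass dishes if possible) and air for 30 minutes. Overlay with 5 ml soft agar at 45 °C containing 50 µl of fresh indicator overnight.
- On Saturday, photograph and score zones as clear, turbid or absent, measuring from the colony edge. Self pairings should be negative.

Repeat hits individually from fresh cultures. King's B encourages siderophore inhibition, so retest with 50 to 100 µM ferric chloride, remembering that iron also represses some bacteriocin receptors. Protease sensitivity suggests a soluble bacteriocin, although tailocins often resist it. Diluted lysates expose phage as individual plaques.

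Meanwhile, run the genomes through antiSMASH and BAGEL4, and freeze glycerol stocks of everything from those first overnights. If an isolate has a colicin M-like gene but gives no zones, spot a filtered, sonicated pellet before calling it negative, since UV may induce the protein without releasing it.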